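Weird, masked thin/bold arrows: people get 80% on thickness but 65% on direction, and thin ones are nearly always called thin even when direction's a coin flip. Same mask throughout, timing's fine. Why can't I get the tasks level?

Most likely, people can judge thickness without seeing the arrow's shape. A bold arrow gets through the same mask more often, so "I saw hardly anything" becomes a good reason to answer "thin". That gives correct thin responses on the very trials where direction is a guess. Strengthening the shared mask won't reliably level the tasks, because visibility itself is the cue.

The quickest check is to split direction accuracy by thickness, then add about 10% mask-only trials with visibility ratings. If thin arrows are near 50% on direction, bold ones must be near 80%, and if empty trials are overwhelmingly called thin, people are using that shortcut. Compute d-prime and criterion too, since the high score on thin arrows partly reflects bias.

To fix it, make the two types equally detectable. Run a present/absent task with half the trials blank, and staircase contrast separately for thin and bold, interleaved, using 60 to 80 trials each. Retest at fixed contrasts to confirm similar detection d-primes against the shared blanks, away from floor and ceiling. Matching on direction accuracy could still leave one type easier to detect. Then jitter contrast around those values so that faintness is a poor guide, and use the same settings in both tasks, at a delay giving about 75% on direction. Measure thickness accuracy again, since equal detection doesn't guarantee equal difficulty, and adjust the width difference until it matches, rechecking detection and direction after each change. Starting with closer widths, perhaps 1.5 to 1, will make this easier.

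If the gap remains, or empty trials get evenly split answers, the likelier cause is that thickness is available along the whole shaft while direction depends on a small arrowhead. Enlarge the heads or use chevrons. Also check whether the mask's strokes resemble the thin arrows, which would hide those selectively, and if so build it from both widths pointing both ways.

If it still won't level, replace thickness with a feature that leaves the amount of ink unchanged, such as a notch on the upper or lower edge. If the arrows must stay as they are, you can match accuracy with a separate mask delay for each task, but the visibility cue will remain, so you couldn't conclude that thickness is perceived before direction.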